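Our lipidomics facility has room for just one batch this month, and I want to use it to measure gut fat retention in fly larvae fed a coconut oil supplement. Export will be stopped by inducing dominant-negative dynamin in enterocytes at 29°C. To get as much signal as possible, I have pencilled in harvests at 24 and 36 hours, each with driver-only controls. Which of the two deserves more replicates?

Put the replicates at about 6 hours instead. Both proposed harvests come after the accumulation has receded: lipid rises during the first 3 to 6 hours of dynamin inhibition and falls sharply by 24, conceivably because the cells also stop taking it in. You could spend your batch finding no increase. Coconut oil may alter the timing, which is only roughly known, so first stain with Nile red every 3 hours up to 12. Submit the earliest heavily loaded time point with equally warmed controls, and normalise to polar lipid.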